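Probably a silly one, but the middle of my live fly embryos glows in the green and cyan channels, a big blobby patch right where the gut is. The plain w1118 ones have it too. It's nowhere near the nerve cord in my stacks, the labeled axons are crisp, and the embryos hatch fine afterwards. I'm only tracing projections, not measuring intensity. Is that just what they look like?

Yes, that's just what they look like. It's yolk autofluorescence: the midgut closes around the remaining yolk, which glows under violet and blue excitation and shows up in both cyan and green. Seeing it in w1118 confirms that it has nothing to do with your labels.

Since it's clear of the nerve cord, your axons are crisp and the embryos hatch, you don't need to change anything. A few habits can make tracing and figures easier:

- Set exposure and display contrast on the axons and let the yolk saturate, as automatic scaling can make fine branches look dim.
- Leave out the deep, yolky slices before making a maximum projection, so the gut isn't superimposed on the cord.
- Keep one w1118 image at the same settings, in case anyone asks about the patch.

Carry on tracing.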